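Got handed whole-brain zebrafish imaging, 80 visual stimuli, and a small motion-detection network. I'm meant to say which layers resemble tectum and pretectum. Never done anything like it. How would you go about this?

I'd start with representational similarity analysis, which asks whether stimuli that evoke similar patterns in a brain region also do so in a layer. It needs no model fitting and suits 80 stimuli.

1. Extract cells, with Suite2p for example, if that hasn't been done. Register to an atlas such as mapZebrain or Z-Brain and label tectum and pretectum, checking the boundary by eye.
2. Make a stimulus-by-cell matrix for each fish and region. Average baseline-corrected fluorescence over each stimulus, allowing a second or two for calcium lag. Drop trials with large movements, and keep cells that respond repeatably (a split-half correlation above about 0.3 is a reasonable start).
3. Show the network the same movies, matching degrees per pixel and frame rate to what it expects. Save each layer's activity, smooth it with your indicator's decay and average over the same window.
4. Compute an 80 by 80 correlation distance matrix for every region and layer, then compare their upper triangles by Spearman correlation. Python's rsatoolbox handles this.
5. Plot similarity against layer, showing each fish. Add a noise ceiling from agreement between fish, or between repeats if you have only one. Bootstrap over fish and stimuli to compare layers, keeping variants of the same stimulus together.
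6. Repeat with an untrained network and simple features such as luminance, direction and speed. A match means much more if it beats those.
7. Predict individual cells from each layer with ridge regression tested on held-out stimuli, and take each region's median best layer per fish. Regression can ignore features the fish lacks, while distances count them against a layer, so the methods may pick different layers. Check whether yours do. If each repeats across fish but they disagree, more fish are unlikely to settle it.

Look at the neural matrices before touching the network. Pretectum should be strongly organised by whole-field motion direction, and tectum more by position and size, if your stimuli vary those. That makes a good check on labels and timing. Analyse the hemispheres separately at first, since each is driven mainly by the opposite eye.

Show both methods and claim what they agree on, which may be just which region matches deeper layers. Report a range when layers tie, and allow for tectum matching none well, since it does much besides motion detection.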